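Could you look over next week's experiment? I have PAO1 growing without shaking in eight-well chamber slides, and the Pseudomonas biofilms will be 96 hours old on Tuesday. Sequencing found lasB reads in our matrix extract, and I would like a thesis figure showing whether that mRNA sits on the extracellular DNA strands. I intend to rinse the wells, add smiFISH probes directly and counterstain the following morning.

Add a partial DNase I digestion before the probes go on. Matrix RNA is masked by its partner DNA, so intact strands will probably look empty even if lasB is there.

Assign two wells each to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme, in buffer containing magnesium and calcium. After 30 minutes at 37°C, rinse and hybridise, giving one well per pair lasb probes and the other scrambled probes. For your figure, use the gentlest dose showing specific signal on continuous strands, since stronger digestion fragments them. Show the undigested structure alongside.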